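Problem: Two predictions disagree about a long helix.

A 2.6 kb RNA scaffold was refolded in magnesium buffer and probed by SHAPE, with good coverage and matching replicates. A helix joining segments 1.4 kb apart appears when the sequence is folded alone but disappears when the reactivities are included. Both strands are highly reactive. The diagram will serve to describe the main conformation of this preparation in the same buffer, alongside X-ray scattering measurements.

Most people would first adopt the SHAPE-directed model, and here that is correct. Restraints can mislead when you are seeking functional long-range pairings, because transient or protein-dependent contacts may be open in refolded RNA. Such a search should also take candidates from an unrestrained fold, reactive or not. Your target, however, is the dominant conformation of the very sample you probed, which is what the reactivities report. Two highly reactive strands are good evidence that the helix is mostly absent there. Leave it out, draw the restrained model and proceed with the scattering analysis.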